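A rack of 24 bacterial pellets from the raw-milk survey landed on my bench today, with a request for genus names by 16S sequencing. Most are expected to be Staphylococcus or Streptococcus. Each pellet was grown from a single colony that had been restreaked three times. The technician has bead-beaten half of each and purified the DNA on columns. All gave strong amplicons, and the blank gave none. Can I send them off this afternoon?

The first thing to settle is whether any tube holds a mixture whose proportions I need. That is when lysis can mislead. In a whole milk community, beating alone can reduce the shares of staphylococci and streptococci and lower Shannon diversity despite good yields. For that job I would digest before beating, with 30 minutes of lysozyme plus mutanolysin and 30 of proteinase K. I would also pick gentle or hard beating by its accuracy on a whole-cell mock containing those genera, Gram-negatives and Corynebacterium. Since experience differs among labs, I would check the enzyme effect on split samples.

These pellets, though, each came from a repeatedly restreaked colony. With one organism per tube, opening a tenth of the cells gives the same sequence as opening them all. There are no shares to distort, and the strong bands show that enough DNA came out.

The existing extracts will do. I'll clean up the amplicons, submit them today for Sanger sequencing in both directions, inspect the traces and assign genera against a curated 16S database.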